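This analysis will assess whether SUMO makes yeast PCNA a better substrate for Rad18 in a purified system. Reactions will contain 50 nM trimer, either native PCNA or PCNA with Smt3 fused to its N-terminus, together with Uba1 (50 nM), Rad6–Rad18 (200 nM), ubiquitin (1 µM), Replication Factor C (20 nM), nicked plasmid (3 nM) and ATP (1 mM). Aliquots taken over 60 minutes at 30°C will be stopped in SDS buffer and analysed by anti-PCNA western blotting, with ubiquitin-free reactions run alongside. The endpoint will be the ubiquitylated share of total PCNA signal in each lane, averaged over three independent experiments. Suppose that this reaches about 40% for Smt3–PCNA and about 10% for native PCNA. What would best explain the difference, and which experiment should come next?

My first question is whether the extra ubiquitin could be landing on Smt3, which brings its own lysines. That would have to supply most of the modified product to erase a fourfold difference. Rad18 strongly favours K164 on loaded PCNA, so I think this is unlikely, and a K164R fusion would check it.

I also wonder about loading, since yeast Rad18 prefers PCNA encircling DNA. However, the fusion would need to load or stay on roughly four times better, and I see little reason for an appended Smt3 to do that with the same RFC and plasmid. Measuring the modified share within each lane also largely cancels differences in antibody recognition between the substrates.

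I would therefore conclude that Smt3 makes PCNA a better substrate, most likely by binding Rad18's SUMO-interacting motif and recruiting the ligase to the clamp. Next I would repeat the time course on both substrates with wild-type Rad18 and a motif mutant, comparing early rates and including the K164R control. Recruitment predicts that the mutant will modify native PCNA normally but lose most of its preference for the fusion, bringing roughly 40% down towards 10%.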